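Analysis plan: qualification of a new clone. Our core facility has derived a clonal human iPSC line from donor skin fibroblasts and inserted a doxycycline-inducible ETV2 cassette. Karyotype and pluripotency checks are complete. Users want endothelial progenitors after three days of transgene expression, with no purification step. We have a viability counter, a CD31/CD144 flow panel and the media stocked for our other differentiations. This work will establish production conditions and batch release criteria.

The induction medium will be plain, insulin-free DMEM/F12, verified against the manufacturer's formulation, because this choice strongly affects purity. Advanced DMEM/F12 from our mesoderm protocols will not be substituted. With ETV2 alone it can be expected to give only about a third endothelial cells, and leaving cultures in mTeSR gives roughly four fifths. Insulin lowers purity, so ITS and standard B-27 are also excluded.

1. On the day before induction, we will seed single cells on Matrigel in mTeSR with 10 µM Y-27632, at 1, 2 and 3 million per well in six-well plates. Dense seeding is needed because numbers decline in plain medium.
2. At 24 hours, we will photograph the wells and confirm near confluence. We will rinse off the mTeSR and add plain DMEM/F12 with 1 µg/mL doxycycline, without serum or growth factors.
3. We will renew that medium on each of the following two days, noting uniform cobblestone areas and any colony-like aggregates, which suggest unconverted cells.
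4. After 72 hours of induction, we will harvest with Accutase, count viable cells and measure the CD31+CD144+ fraction among live single cells, using uninduced cells as a negative control.
5. We will calculate yield as viable cells harvested × double-positive fraction ÷ cells seeded. A value below one is expected and will not fail a batch by itself.
6. We will complete three independent runs before selecting a density and setting release limits. Purity above 95% is the working expectation, but experience covers few lines, so this clone's own results will govern.

Low purity will prompt a check of the medium formulation and starting confluence before the clone is rejected. Users needing more cells will expand them afterward on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Release will certify marker purity only, with maturity and function assessed separately.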